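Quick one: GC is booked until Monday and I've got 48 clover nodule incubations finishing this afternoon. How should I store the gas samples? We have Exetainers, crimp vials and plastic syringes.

Use the Exetainers. With good septa they will hold ethylene comfortably until Monday. Crimp vials with thick butyl stoppers are a fine substitute if you run short, but use the plastic syringes only for transfer, since they lose gas within hours.

For 12 mL Exetainers, evacuate them shortly before use. At the end of each incubation, pump the syringe a few times to mix the headspace, withdraw 15 to 20 mL and inject it through a fine needle, around 25 gauge. The overpressure keeps air from leaking in and lets you take repeat injections. A good vacuum pulls the plunger down by itself, which is a handy check on each tube. Tighten caps only until the septum dimples slightly.

If your incubation vessels are too small for that, or you have no pump, withdraw a known volume of air from a capped tube and replace it with the same volume of sample. Putting 2 mL into a 12 mL tube gives about a sixfold dilution, which active nodules can usually afford. For weak samples, smaller crimp vials will dilute less.

Prepare ethylene standards today in the same containers, using the same transfer, so that your calibration accounts for dilution and storage losses. Also store three acetylene blanks without nodules and, if you have them, nodule controls without acetylene. Label about 65 tubes before you begin, sample in the order you added acetylene, and record the actual times, because 48 transfers will take a while and the nodules keep working. For the same reason, don't just refrigerate the incubation vessels.

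Keep the tubes in the dark at steady room temperature, and put the nodules to dry at 60 to 70 °C if you need dry weights. On Monday, compare stored standards with fresh ones and watch the acetylene peak in each sample, as an unusually small one flags a leak or a poor transfer.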